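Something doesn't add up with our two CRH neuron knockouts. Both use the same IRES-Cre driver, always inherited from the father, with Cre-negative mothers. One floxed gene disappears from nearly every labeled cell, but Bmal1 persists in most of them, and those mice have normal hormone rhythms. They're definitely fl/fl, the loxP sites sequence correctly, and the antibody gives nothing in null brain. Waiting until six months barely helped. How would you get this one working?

I'd breed two copies of Cre. Your cross only ever gives one, which can leave BMAL1 in PVN CRH neurons and corticosterone rhythms intact, presumably through incomplete recombination. Floxed alleles differ widely, reporters are usually easier targets, and one surviving Bmal1 copy is enough to run a clock. Doubling Cre may not work in every colony, so stain before expanding.

Intercross your Cre/+; fl/fl mice. A quarter of the pups will be Cre/Cre, with Cre/+ and Cre-negative littermates as controls. Genotype both the wild-type and knock-in Crh alleles, since a Cre band can't distinguish one copy from two. Also raise Cre/Cre; Bmal1 +/+ controls to check that the insertion isn't disturbing Crh itself.

While they breed, sort labeled hypothalamic cells or nuclei and measure the floxed exon by qPCR or ddPCR, or use exon-specific BaseScope on sections. That separates the possibilities:

- If the exon largely remains, recombination is inefficient and the cross is worth pursuing.
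- If it's gone but staining persists, your antibody may detect a shortened product that the null doesn't make. Switch to an assay against the deleted region, as the knockout may already work.

Validate three or four Cre/Cre mice by counting BMAL1-positive labeled cells in the PVN, with Cre/+ littermates collected at the same time of day. I'd want loss in at least 80 to 90% before interpreting hormones.

If that falls short or the Cre-only controls are abnormal, cross Cre/+; Bmal1 +/null fathers to fl/fl mothers. A quarter will be Cre/+; fl/null, with only one copy to remove, and Cre-negative fl/null littermates control for the missing copy. Your null line can supply live carriers, but check that your genotyping distinguishes all the alleles.

Alternatively, inject Cre-dependent AAV carrying Bmal1 guides into the PVN of CRH-Cre mice with Cre-dependent Cas9, and allow about four weeks. This keeps the cell specificity and bypasses the stubborn loxP sites. Ordinary AAV-Cre in your floxed mice is simpler, but also hits neighboring cell types.

Even complete deletion may leave a corticosterone rhythm, because SCN input and the adrenal clock also contribute. Sample every four hours in constant darkness, within two or three minutes of touching the cage, and analyze each mouse separately to catch lower or scattered peaks.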